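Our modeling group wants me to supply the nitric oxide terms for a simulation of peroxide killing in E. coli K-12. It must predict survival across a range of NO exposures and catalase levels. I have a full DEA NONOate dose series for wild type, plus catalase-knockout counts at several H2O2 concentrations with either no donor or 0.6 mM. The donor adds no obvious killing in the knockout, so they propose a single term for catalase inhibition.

Before fitting anything, I must measure the knockout at 0.06 mM donor with 0.5 mM H2O2. Our two donor levels sit on either side of the window where extra killing is expected. Respiratory inhibition, which drives iron reduction and Fenton damage, levels off near 0.03 mM. Going higher gains catalase inhibition in wild type, but in the knockout it adds protection that can offset the damage. A single-term model could match our counts and still wrongly predict that low NO does nothing to catalase-poor cells.

To constrain the curve, I will pair each of 0, 0.06, 0.15 and 0.6 mM donor with each of 0, 0.25, 0.5 and 0.75 mM peroxide. Those levels suit a 45-minute exposure of exponentially growing cells in pH 8 buffered LB at 37 °C. Our pH and vessel headspace could shift the actual exposure, so I will locate the donor threshold for stopping oxygen use and sample up to roughly five times it.

The quantity to fit is I = log10[S(both) / (S(donor) × S(H2O2))], where each S is a surviving fraction. I will plot it by donor dose without forcing a monotonic shape. At 0.5 mM peroxide, I expect negative values, meaning sensitization, at 0.06–0.15 mM, fading by 0.6 mM. Positive values, meaning protection, may appear when high donor meets strongly lethal peroxide.

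Before labeling any term as respiratory, I want two further derivatives of the knockout. One lacking fre should lose nearly all low-dose sensitization. One lacking ndh and nuo should die more readily from peroxide alone and benefit from donor at either end of the range.

If sensitization appears, I will supply separate terms for catalase inhibition, a quickly saturating second route and protection. The last stays empirical, because iron binding has not been proved responsible. I will omit the second route only if it is undetectable throughout the grid. Either way, the fit will cover just this background and medium, at peroxide well above natural levels.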